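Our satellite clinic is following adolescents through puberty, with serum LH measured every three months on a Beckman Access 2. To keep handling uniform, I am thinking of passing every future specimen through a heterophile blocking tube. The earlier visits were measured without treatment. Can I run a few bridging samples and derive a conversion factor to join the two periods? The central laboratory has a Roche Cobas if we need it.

No factor will join them reliably. The Access 2 shares its LH chemistry with the DxI, and these tubes can cause erratic false increases on either. A few bridging samples might all look fine, since most sera hardly shift, yet others leap 2- to 40-fold and would mimic pubertal progression.

Keep measuring untreated serum, and refer doubtful specimens to the Cobas. To check your tubes, assay a broad set before and after treatment on both instruments. Examine individual fold changes, looking for Access spikes where the Cobas pair stays flat.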